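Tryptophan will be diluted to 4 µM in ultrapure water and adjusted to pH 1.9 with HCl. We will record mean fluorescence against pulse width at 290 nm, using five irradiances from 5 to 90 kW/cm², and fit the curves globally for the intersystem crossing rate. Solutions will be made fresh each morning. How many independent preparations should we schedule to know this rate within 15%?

Before counting preparations, consider that the fit assigns all microsecond change to one process, although the sample also holds an equilibrium that light can disturb. Two relaxations of similar speed and opposite sign look like one weak relaxation. Every replicate repeats that error, so averaging cannot remove it.

Here the triplet lowers fluorescence at 1–3 µs, but tryptophan in unbuffered acid also brightens over 0.5–10 µs, probably as excitation converts dim cations into brighter zwitterions. Your preparations could agree closely on a rate that is much too low.

About 40 mM HEPES makes this brightening negligible, even so far from its normal pH range, apparently by accelerating proton exchange. The replicate count should come from that medium:

1. Dissolve 0.477 g HEPES per 50 mL of sample, titrating to pH 1.9 with HCl before making up to volume.
2. Reserve the first session for a 0–40 mM series at 90 kW/cm², checking that the rise goes and the shape settles.
3. Fit three buffered preparations with a triplet, a radical and a slower dark state. Use the fluorescence lifetime at pH 1.9, since the neutral 3 ns can understate the rate up to threefold.
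4. Use their scatter to estimate how many preparations will give 15% precision.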